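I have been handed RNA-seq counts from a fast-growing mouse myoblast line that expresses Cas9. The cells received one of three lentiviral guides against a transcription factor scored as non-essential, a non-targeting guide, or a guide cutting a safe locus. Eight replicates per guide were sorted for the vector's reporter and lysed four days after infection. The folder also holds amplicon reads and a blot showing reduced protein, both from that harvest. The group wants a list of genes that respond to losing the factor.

Is there any reason not to analyse these as they stand? I would hesitate if the pool had grown for a week or more. By then an early response can have faded, perhaps because cells with working protein take over or because the knockouts adjust. Reports of this vary between labs, and checking a particular line takes a time course. These cells, though, were lysed on day 4, with the protein already down. The long wait never happened, so I can run the ordinary comparison.

1. I will check library sizes, sample labels and replicate clustering, then remove genes with too few reads to test.

2. I will estimate editing from the amplicons. If a fraction f of cells is null and a gene changes r-fold in them, the pool changes about (1 − f + fr)-fold. With half the cells null, a halving appears as a 25% drop. The share of frameshifted alleles is only a rough guide to f, since an edited cell may keep a working copy.

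3. I will compare the safe-locus samples with the non-targeting samples to see what cutting alone does.

4. I will fit a standard count model for each guide against the cutting control, including batch where needed. Because a mixed pool dilutes effects, I will call genes at FDR below 0.1 and absolute log2 fold change above 0.2.

5. I will plot the three guides' fold changes against one another and flag anything seen with only one guide as possibly off-target.

6. I will send the shared genes with their effect sizes, noting that some may be indirect and that the important ones deserve confirmation in an independent infection.

The samples suit the question, and I can start on the counts today.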